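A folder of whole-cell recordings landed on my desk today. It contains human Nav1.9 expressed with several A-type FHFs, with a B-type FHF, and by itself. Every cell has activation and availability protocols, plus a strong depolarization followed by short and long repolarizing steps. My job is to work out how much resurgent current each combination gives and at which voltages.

The decision that matters most is where I put the cursors. Spanning the entire step would be easiest, but Nav1.9 by itself develops a sustained inward current over tens of milliseconds. I could end up crediting every group with resurgence. The event I want crests roughly 2 ms into the step.

Could I zero each trace on its endpoint? No, because I would be removing current that had not yet appeared when the hump peaked.

So the B-type and channel-only cells will set my cursors. On normalized overlays, the first goes where their tails have largely died away, and the second goes ahead of the slow growth. I can try 4 ms for the first, though earlier would preserve more of the peak. With both locked, I will calculate 100 × early leak-subtracted peak / transient peak near −30 mV at every voltage.

The long steps should show the hump vanishing while the plateau stays. I will list that plateau separately as probable window current and test the label by comparing its voltage dependence with each condition's activation × availability × driving force.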